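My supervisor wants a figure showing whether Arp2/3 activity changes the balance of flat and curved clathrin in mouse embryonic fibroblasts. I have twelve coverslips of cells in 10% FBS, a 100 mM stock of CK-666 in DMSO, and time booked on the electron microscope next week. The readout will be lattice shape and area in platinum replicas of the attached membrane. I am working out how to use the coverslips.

I should bring the serum down to 0.1% before and during treatment, then confirm in the replicas that branched actin has largely gone. Pipetting CK-666 into the present dishes would be easier, but even 2% serum leaves many networks standing. I could mistake weak inhibition for a weak role of Arp2/3.

I'll make three sets of four coverslips. One set stays in 10% FBS. The other two spend about 18 hours in DMEM with 0.1% FBS, then 4 hours in L-15 with 0.1% FBS at 37°C, with no added CO₂. For those 4 hours, one gets 4 µL of stock per 2 mL, giving 200 µM, and the other gets 0.2% DMSO. These two supply the main comparison, since starvation alone nudges lattices toward being flat and large.

Everything for unroofing must be ready beforehand, as branches recover within 30 seconds in warm medium with serum and no drug. Each coverslip goes promptly into ice-cold 100 mM PIPES-KOH, pH 6.9, with 1 mM MgCl₂, 1 mM EGTA and 2 µM phalloidin. I'll sonicate for one second and put it directly into 2% glutaraldehyde.

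My first panel will show the fraction of lattices in contact with branched actin in each set. I only have qualitative grounds for this regimen, and cell outlines won't tell me what happened at lattices. I need networks present in controls and missing at most treated lattices, disregarding unbranched filaments. Otherwise, a lack of shape change answers nothing.

The next panels will give flat, domed and spherical counts and areas. I expect flat lattices to gain in number and size, and I'll seed extra cells to check enlargement by fluorescence without unroofing.

I'll also watch for rods that could indicate stress. If the fibroblasts peel off, my fallback is 100 µM for 4 hours in 0.1% FBS without the overnight step. If even that fails, I'll retain serum and state in the legend that inhibition was partial.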